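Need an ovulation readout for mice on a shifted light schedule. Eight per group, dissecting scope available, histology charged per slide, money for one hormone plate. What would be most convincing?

Count eggs in the oviducts. It is direct evidence of ovulation, costs almost nothing, and gives a number per mouse, which helps with only eight per group.

Smear daily for two cycles, then collect on estrus, about 14 to 16 hours after proestrus lights-out on each group's own schedule. Nick the swollen ampulla in saline or M2, disperse the cumulus in about 0.3 mg/mL hyaluronidase, and count both sides blind. If an ampulla is flat or empty, tease open the whole oviduct and note where any eggs lie, since those ovulated early may have moved further down. Report the proportion ovulating and eggs per mouse. Practice on a few spare females first.

After a single shift, allow two to three weeks for entrainment, unless the acute disruption is your question. With repeated shifts, ovulation may drift, so an empty oviduct could mean you missed it. Fix all the ovaries, but pay for sections only from mice with no eggs and a couple of controls. Fresh corpora lutea suggest missed eggs, while large unruptured follicles suggest delay or blockade.

I'd save the plate for LH, in case the counts differ. Freeze small tail blood samples taken around expected surge time for an ultrasensitive ELISA. One plate holds about five time points for sixteen mice in single wells, which may miss a drifting surge, so treat it as supporting evidence.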